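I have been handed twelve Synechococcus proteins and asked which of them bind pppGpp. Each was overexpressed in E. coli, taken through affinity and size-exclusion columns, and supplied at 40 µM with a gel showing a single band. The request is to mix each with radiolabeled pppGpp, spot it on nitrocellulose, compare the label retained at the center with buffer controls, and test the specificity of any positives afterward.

Could leaving specificity until afterward cost me a binder? It could in a lysate screen. There, host GTP-binding proteins capture pppGpp, and overexpressed ones widen the plate's spread, so a selective binder may miss the Z-score cutoff and never be retested. I would then screen everything both with and without 100 µM unlabeled GTP.

These proteins have been through two columns, though. I have no lysate background to suppress, and comparing each with buffer means that a strong binder cannot raise the bar for its neighbors. The requested order is right.

I will mix 10 µL of each protein with 10 µL of roughly 0.2 nM probe, wait 10 minutes at room temperature, and spot about 2 µL alongside buffer and a known binder. For fraction bound, I will multiply the outer ring's signal per area by the inner area, subtract that from the inner signal, and divide by the total. Only proteins reproducibly above buffer need go on to binding curves and competition with unlabeled pppGpp and GTP.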